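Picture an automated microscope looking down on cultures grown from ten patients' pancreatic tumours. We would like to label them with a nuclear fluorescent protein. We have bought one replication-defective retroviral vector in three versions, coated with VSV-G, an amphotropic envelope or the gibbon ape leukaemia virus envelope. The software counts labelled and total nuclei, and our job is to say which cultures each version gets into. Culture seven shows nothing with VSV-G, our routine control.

Now, many of you would strike out culture seven, reasoning that VSV-G gets into everything, so something inside must be stopping the vector. But suppose its amphotropic wells are full of labelled nuclei, repeat after repeat. What had to happen? The vector had to reverse transcribe, integrate and express. And those steps use the same core in all three versions. Your test envelope has just done the control's job, and suspicion moves to VSV-G entry.

So try every coat on every culture, and keep any culture in which something reliably exceeds matched envelope-free wells. If nothing does, even on later imaging, you cannot yet say where the obstacle lies. That takes a different assay, one that measures entry itself.

Please don't divide by the VSV-G count, either. Halve VSV-G entry and you double every ratio, although the other coats have not improved at all. Compare each stock with that same stock on one susceptible reference line, below saturation, with equal cell numbers and background subtracted. Then show me all three coats side by side.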